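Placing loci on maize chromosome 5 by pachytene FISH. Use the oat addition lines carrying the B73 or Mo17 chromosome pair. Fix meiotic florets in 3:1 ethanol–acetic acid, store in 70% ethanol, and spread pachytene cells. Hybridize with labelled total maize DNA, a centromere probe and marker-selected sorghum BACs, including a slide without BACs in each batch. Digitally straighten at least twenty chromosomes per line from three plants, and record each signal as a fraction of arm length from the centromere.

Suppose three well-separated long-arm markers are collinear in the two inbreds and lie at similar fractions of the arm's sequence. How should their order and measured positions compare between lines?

Total maize DNA picks out the added chromosome pair against the oat background, the centromere probe sets the origin, and each sorghum BAC marks the corresponding maize locus. Sorghum clones work well because their genes are conserved enough to hybridize while most of their repeats are not. The slide without BACs shows how much spot-like signal to expect from background.

Marker order follows the DNA sequence, because packaging changes the distances along a pachytene chromosome without rearranging well-separated loci. Dividing each distance by arm length removes overall differences in stretching or contraction, and both chromosomes are prepared in the same way in an oat background.

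Local packaging could still differ between the inbreds, since maize lines vary in knobs and other heterochromatin. To change the comparison substantially, such a difference would have to add or remove a sizeable share of the arm's length in one line. A compact block contributing roughly 3% extra length would move a marker's fractional position by less than 0.03, which is comparable to the scatter between spreads and small beside the gaps between these markers. Their similar sequence fractions also argue against a large, one-sided difference in DNA content.

With a rough scatter of 0.03–0.05 per chromosome, twenty measurements should place each mean to about 0.01, and the three plants provide a check on consistency. The measured fractions need not equal the sequence fractions, because chromatin near the centromere holds more DNA per micrometre than distal chromatin does, but both lines share that pattern.

The three markers should therefore appear in the same order from centromere to telomere in B73 and Mo17, at similar fractional positions that typically agree within a few hundredths of the arm's length.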